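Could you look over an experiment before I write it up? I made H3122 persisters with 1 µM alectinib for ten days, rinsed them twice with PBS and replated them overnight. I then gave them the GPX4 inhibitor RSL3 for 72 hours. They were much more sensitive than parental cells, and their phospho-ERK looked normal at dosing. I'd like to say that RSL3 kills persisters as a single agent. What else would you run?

Run phospho-ALK and total ALK first. ALK can still be suppressed a day after alectinib is removed, so your RSL3 wells may effectively contain a combination. Normal phospho-ERK doesn't exclude this, because EGFR/HER3 can drive it while ALK is off.

1. Using your own rinse and replating routine, harvest vehicle wells on days 0, 1, 3, 7 and 15, plus your day 4 readout. Recovery timing is poorly mapped, so you need your own series.
2. Load parental cells and persisters maintained on alectinib on the same gel. From the phospho/total ratios, calculate (washout − maintained)/(parental − maintained).
3. As soon as that approaches one, test RSL3 with and without alectinib. Include parental, maintained and freshly rinsed cells, with time-zero counts.
4. Recheck alectinib tolerance then, since it wanes off drug. Set that assay's length from a parental pilot, as 72 hours may be too short.

If RSL3 still kills with ALK active, you can write "without concurrent ALK inhibition". Losing both tolerance and sensitivity would leave the matter open. Today, write "sensitive in inhibitor-free medium one day after washout" and acknowledge possible continuing suppression.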